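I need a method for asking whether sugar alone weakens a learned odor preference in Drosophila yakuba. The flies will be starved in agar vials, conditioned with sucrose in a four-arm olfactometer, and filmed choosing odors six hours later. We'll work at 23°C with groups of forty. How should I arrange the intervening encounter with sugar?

I'm transferring a behavioral treatment to a new system, and must decide how much of its setting to bring along. When nobody knows which surroundings an effect requires, an innocent substitution can eliminate it.

In melanogaster, sucrose weakens the memory in housing vials but not in T-maze tubes. That is unexplained, and vials work whether or not training took place in them. I suspect our olfactometer could fail as the maze does, making yakuba look resistant, though neither this species nor this device is established.

I'll start from the conditions known to work: housing-type vials with 1% agar and dried-sucrose paper, for five minutes, three hours after training. I'll leave out odor, since a novel one blocks the loss in melanogaster. Plain-paper vials will provide the comparison that should reveal any weakening. Before trusting re-exposure in the olfactometer, I'll test it alongside those vials.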